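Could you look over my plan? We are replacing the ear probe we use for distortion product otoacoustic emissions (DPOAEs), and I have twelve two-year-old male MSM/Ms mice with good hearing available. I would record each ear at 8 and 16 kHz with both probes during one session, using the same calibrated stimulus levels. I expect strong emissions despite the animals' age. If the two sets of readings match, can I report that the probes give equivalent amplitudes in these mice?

Yes, you can. Strong emissions mislead when they are taken as proof of cell survival, because mice like yours can keep nearly youthful amplitudes despite extensive apical outer hair cell loss. You are comparing amplitudes in the same ear within one session, so both probes face the same cells and no counts are needed.

Decide beforehand what difference is acceptable. Alternate which probe goes first, check the seal, and subtract the paired readings at each frequency. If the differences stay within your limit, report that the probes agree under these conditions.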